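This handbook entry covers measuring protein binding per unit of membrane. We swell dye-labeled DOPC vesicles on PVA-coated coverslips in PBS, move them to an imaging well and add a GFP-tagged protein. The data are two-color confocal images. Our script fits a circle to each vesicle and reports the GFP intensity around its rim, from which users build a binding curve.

Rim measurements require isolated vesicles, because touching membranes mix their signals.

1. Spread lipid sparsely, starting near 1.3 µg/cm², because vesicles in PBS otherwise grow as crowded, attached domes.
2. After swelling, gently pipette 200 µl up and down just above the film to lift them individually.
3. Do not tap or sonicate. Tapping works in low salt but sheds clusters in PBS, and sonication damages vesicles.
4. Inspect the transferred sample before adding protein, since this load has only qualitative support. If rings are bunched, repeat with less lipid.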